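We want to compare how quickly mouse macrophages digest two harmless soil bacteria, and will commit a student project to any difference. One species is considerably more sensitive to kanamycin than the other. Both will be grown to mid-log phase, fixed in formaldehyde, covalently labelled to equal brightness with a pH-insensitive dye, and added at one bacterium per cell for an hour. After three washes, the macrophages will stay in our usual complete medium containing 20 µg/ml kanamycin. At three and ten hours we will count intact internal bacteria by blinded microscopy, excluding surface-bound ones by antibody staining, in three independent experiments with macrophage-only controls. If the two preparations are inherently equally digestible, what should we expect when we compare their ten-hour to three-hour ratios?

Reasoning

Kanamycin at 20 µg/ml is about 40 µM, and over ten hours macrophages can take some up by drinking the medium. With live bacteria, that could selectively kill the sensitive species. However, kanamycin acts on ribosomes during protein synthesis, and both preparations are already fixed. There is no translation to disrupt or growth to stop, and we are counting intact bodies, so the difference in sensitivity has nothing to act on.

Unequal uptake also drops out. If macrophages held 600 of one species and 300 of the other at three hours, and digested half of each, both ratios would be 0.5. That could fail if digestion were saturated, but at one bacterium per cell most macrophages will contain between none and three, against a capacity of dozens. Washing leaves little for late uptake, and the antibody excludes whatever remains outside. Any macrophage division should dilute both species similarly.

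The dye could mislead us if one species faded from view sooner. Phagosomes fall from about pH 7 to pH 5, a hundredfold rise in acidity, but our label is insensitive to that. It is also covalently attached and equally bright at the start, so neither species begins closer to the detection limit. Fixation may slow digestion, but equal digestibility of the fixed preparations is already our premise.

That leaves sampling noise. If we counted, say, 500 bacteria at three hours and 250 at ten, each ratio would carry about eight percent counting error, and the comparison between species about eleven percent. Three experiments would bring that to around six percent, with biological variation adding somewhat more. This produces scatter without favouring either species, particularly as the counting is blinded.

We should expect the two ten-hour to three-hour ratios to be the same within experimental variation, with both below one if digestion is appreciable. I am confident that kanamycin will not create a false difference, and we can go ahead as planned.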